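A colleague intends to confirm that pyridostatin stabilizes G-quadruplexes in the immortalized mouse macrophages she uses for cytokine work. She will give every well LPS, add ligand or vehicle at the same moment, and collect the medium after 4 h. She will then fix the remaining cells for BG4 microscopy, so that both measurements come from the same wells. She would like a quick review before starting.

A BG4 image records antibody binding to G-quadruplexes after everything in the well has acted on the cells, including the LPS. In one immortalized mouse macrophage line, and possibly others, pyridostatin increases nuclear staining by itself, yet essentially none of that increase appears when LPS accompanies it. LPS alone does not shift the stain, so nothing in the control wells would warn her. The combination still almost eliminates secretion of many cytokines. Because all her wells contain LPS, she could mistake an active ligand for an inactive one.

The main repair is to add unstimulated cells, as follows.

1. Establish a dose that the cells survive with LPS present. Start at 25 µM pyridostatin. In the line described, higher doses are toxic with 200 ng/ml LPS, although up to 100 µM is tolerated alone for 4 h.
2. Prepare vehicle, pyridostatin, LPS and combined wells, keeping the solvent equal. Use the dose and 4 h exposure of the cytokine assay.
3. Collect the medium, then fix and stain all wells together. Measure nuclear intensity with constant imaging settings, and perform three independent experiments.
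4. Compare pyridostatin alone with vehicle first. This must show an increase. If it does not, investigate the compound, concentration and staining before interpreting anything else.
5. Compare the combination with LPS alone. If the increase persists, report this comparison directly.
6. If the increase appears only without LPS, offer it as evidence of stabilization in unstimulated cells and show the flat combination next to it. That outcome establishes an active ligand. It does not establish stabilization during co-treatment or justify attributing cytokine suppression to G-quadruplexes.

Moving to flow cytometry would not rescue the original layout, because the increase is missing by that readout too. She should keep her microscope booking and go ahead once the two LPS-free conditions are on the plate map.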